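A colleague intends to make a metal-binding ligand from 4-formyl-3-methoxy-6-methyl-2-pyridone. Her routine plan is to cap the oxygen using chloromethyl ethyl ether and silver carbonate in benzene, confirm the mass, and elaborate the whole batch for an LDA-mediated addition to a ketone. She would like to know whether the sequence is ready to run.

I would revise the capping. On the related 4-formyl-3,6-dimethoxy-2-pyridone, those conditions alkylate nitrogen exclusively, and that isomer's derivative fails at the ketone addition. A correct mass would hide the problem. Her analogue may differ, but the best starting point is silver-free DMF, which gives about 4:1 oxygen selectivity with the dimethoxy compound.

She should stir a small sample at 0.3 M with 2 equivalents of diisopropylethylamine and 3 of the carcinogenic chloride for 3 hours at room temperature, in a hood. Once a carbon signal near 91 ppm confirms the O-ether, she should scale up and advance that isomer.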